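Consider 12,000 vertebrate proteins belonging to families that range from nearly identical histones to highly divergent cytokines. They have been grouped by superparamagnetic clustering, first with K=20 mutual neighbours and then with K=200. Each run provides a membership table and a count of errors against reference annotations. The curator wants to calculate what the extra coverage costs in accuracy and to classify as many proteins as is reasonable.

An edge exists when two proteins each rank the other among their K nearest neighbours. Increasing K therefore admits edges throughout the graph, including between families that were already resolved. Because edges couple spins, any assignment can change.

Let S denote proteins clustered in both runs, G those gained and L those lost. Error counts add over proteins, so the first total is e₁(S) + e₁(L) and the second is e₂(S) + e₂(G). Subtraction gives

Δe = [e₂(S) − e₁(S)] + e₂(G) − e₁(L).

Equating Δe with newcomer errors ignores two terms. Since S is usually far larger than G, slight deterioration there can dominate even when G is mostly correct. How often this happens is not well established, so evaluate each term.

To gain coverage safely, force the bracket to zero and leave L empty by making assignments permanent. Cluster at K=2, freeze clusters that melt without subdividing, and reduce each to its most central member. Recluster these representatives with the unassigned proteins at 6, 20, 64 and all neighbours, freezing each time and scoring by earliest assignment. The price is that early mistakes also become permanent.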